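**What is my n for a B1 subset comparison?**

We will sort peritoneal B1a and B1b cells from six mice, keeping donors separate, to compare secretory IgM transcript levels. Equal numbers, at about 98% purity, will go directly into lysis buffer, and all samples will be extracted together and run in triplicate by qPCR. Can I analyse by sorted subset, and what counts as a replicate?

**Best answer**

Extraction batches often cause concern, but you have only one. Your design does resemble those that attribute a later measurement to an earlier sorting label. That misleads when cells have time to change or outgrow each other. After weeks in lymphocyte-deficient mice, B1a grafts can contain both subsets and mask an antibody difference. Findings vary between labs, so such transfers need checking by counting each subset in each recipient and relating specific IgM to both counts.

Your cells are lysed on collection, however, and can neither divide nor switch phenotype. Analyse by sorted subset as usual. Average the technical triplicates, normalize to your reference genes, and compare the subsets as six donor-matched pairs.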